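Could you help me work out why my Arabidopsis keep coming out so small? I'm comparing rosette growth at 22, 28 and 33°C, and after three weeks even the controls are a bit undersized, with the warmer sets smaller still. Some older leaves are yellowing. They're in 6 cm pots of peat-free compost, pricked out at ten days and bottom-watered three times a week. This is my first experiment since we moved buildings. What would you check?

My first bet is underfeeding, since peat-free compost can run short of nitrogen and yellowing older leaves fit that. Somewhat smaller plants at 33°C are expected, so troubleshoot using the controls first.

1. Feed half of some spare controls weekly with a balanced fertiliser at label strength for seedlings. Greener, faster new growth within ten days points to nutrition.
2. Measure light at rosette height, especially after the move. Aim for 120 to 150 µmol/m²/s and check the timer, since short days slow growth considerably. Long petioles at 22°C suggest dim light.
3. Lift the pots before watering. Peat-free mixes can look dry while sodden underneath, which also yellows leaves. Water when they lighten and drain after 30 minutes, checking the warm sets daily.
4. Put a logger beside the plants to confirm temperature and humidity. Aim for roughly 60% at 22°C, 70% at 28°C and at least 80% at 33°C. Above about 32°C, drier air can stall even well-watered plants, probably because water loss outpaces uptake. That threshold is approximate, so try vented covers on a few 33°C pots, rechecking the temperature underneath.
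5. If the new building has softened water, switch to deionised water plus feed.
6. Pricking out can cost several days of growth, so try sowing directly and thinning.

Knock out one pot today: brown roots in sour, wet compost indicate waterlogging, while white roots favour feeding or light. If nothing stands out, compare your compost with a batch that works for a colleague. Before repeating, get the controls growing well, then establish everything at 22°C for two weeks before splitting temperatures, if your question allows.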